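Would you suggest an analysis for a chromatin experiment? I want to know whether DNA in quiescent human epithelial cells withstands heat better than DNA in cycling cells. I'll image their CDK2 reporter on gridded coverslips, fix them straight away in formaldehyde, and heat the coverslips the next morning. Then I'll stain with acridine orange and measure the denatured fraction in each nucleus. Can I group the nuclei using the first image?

Yes. Labels assigned beforehand become unreliable when living epithelial cells are stressed, because many cycling cells respond by becoming quiescent before the outcome is measured. Your cells are fixed before they meet the heat, so none can change its cell-cycle state in response.

Classify each cell from the reporter's cytoplasmic/nuclear ratio and relocate it on the grid after staining. Calculate red fluorescence divided by red plus green for each nucleus. Average that within the quiescent and cycling groups on each coverslip, and compare the paired means across independent cultures.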